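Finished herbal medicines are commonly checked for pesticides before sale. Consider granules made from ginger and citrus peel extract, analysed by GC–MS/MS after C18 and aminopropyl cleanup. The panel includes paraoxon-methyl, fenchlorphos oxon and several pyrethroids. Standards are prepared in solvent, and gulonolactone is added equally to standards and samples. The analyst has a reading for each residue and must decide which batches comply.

First compare extract spiked after cleanup (B) with an equivalent solvent standard (A), both with and without gulonolactone, subtracting unspiked responses. A low B/A reveals suppression. Although oxons are expected to read high, paraoxon-methyl and fenchlorphos oxon can read about half their true level. The protectant may cause this in combination with matrix while improving other analytes, though evidence is limited. For suppressed compounds, validate protectant-free injection, matrix-matched calibration or standard addition. Meanwhile, hold any batch in which either oxon reads above roughly half its limit.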